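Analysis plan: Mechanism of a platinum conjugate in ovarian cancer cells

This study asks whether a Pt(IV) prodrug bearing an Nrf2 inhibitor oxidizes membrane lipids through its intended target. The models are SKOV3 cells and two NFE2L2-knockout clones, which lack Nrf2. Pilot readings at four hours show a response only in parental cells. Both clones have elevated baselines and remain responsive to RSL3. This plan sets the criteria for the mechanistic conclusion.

The conventional analysis would compare fold changes and treat a genotype-by-treatment interaction as target dependence. That could overstate Nrf2's role, because its deletion can lower SLC7A11 and slow the reduction that liberates both payloads. Neither elevated baselines nor RSL3 responsiveness excludes this alternative.

**Primary analysis.** The conclusion will rest on uptake and release in every line at 1, 4, 12 and 24 hours. Uptake will be total platinum per cell. Release will be assessed from intact prodrug and free ligand by LC-MS. Later samples will distinguish delayed activation from sustained failure.

**Treatment arms.** Each line will receive vehicle or equimolar prodrug, cisplatin, ligand, or cisplatin with ligand. A ligand-free Pt(IV) analogue is unsuitable as the bypass control because it also requires reduction.

**Descriptive measures.** Peroxidation baselines will accompany all fold changes. Absolute glutathione will be reported with and without treatment, with depletion defined as 1 − treated/vehicle. These values will not be used to classify activation, which can rely on protein cysteines.

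**Supporting experiments.** Nrf2-overexpressing cells will test the target without depriving cells of reductants. Because laboratories report differing glutathione requirements, the concern may not apply to this compound. We will check by measuring uptake and release in parental cells after buthionine sulfoximine. Viability and release in buffer will not be accepted as substitutes.

**Decision rules.**

1. Comparable uptake and release, with assay headroom, will make the lost response evidence for Nrf2 dependence.
2. Reduced release at comparable uptake will be reported as impaired activation.
3. A knockout response to cisplatin but not prodrug will flag uptake or activation, irrespective of glutathione.
4. An attenuated but persisting response under overexpression will suggest partial dependence.
5. A ligand that lowers Nrf2 targets without increasing peroxidation will be termed a possible platinum sensitizer.

Interim reports will state only that the clones lacked the response.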